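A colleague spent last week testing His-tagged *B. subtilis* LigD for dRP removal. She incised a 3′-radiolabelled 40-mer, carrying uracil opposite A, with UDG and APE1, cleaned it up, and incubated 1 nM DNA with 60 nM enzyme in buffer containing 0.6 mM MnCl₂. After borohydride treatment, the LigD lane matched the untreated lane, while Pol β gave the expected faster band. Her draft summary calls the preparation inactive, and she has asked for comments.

Most of us would next add more enzyme or purify it again, but neither supplies what this reaction lacks, which is a nucleotide. Incision leaves a single unpaired template base. Unlike Pol β, this LigD appears to remove dRP only after that gap is closed by synthesis, and manganese alone cannot close it.

She should keep her concentrations and add 10 µM dTTP to one tube and 10 µM UTP to another, retaining the original as a comparator. Free ddTTP is a poor substitute because it is inserted inefficiently. After 30 minutes at 30°C, she should reduce with 100 mM fresh NaBH₄ on ice and run a 20% denaturing gel.

Some product may be sealed even without ATP. She should total the 5′-phosphate, adenylated and ligated bands, divide by that total plus residual dRP, and correct against matched blanks.

The structural explanation is still an inference. She can test it without nucleotide on a fully paired nick bearing an extra 5′-phosphorylated deoxyuridine, treated with UDG alone. Until then, "inactive" is unsupported.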